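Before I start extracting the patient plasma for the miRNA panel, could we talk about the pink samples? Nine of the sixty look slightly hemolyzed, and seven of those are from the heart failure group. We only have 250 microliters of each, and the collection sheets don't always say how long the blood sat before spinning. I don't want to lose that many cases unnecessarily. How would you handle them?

I'd extract all nine, but flag them and fix an exclusion rule before seeing results, since hemolysis concentrated in your cases could masquerade as a heart failure signature.

First, read absorbance at 414 nm on all sixty, using 2 microliters on a NanoDrop. Values above about 0.2 suggest hemolysis, although lipemia and bilirubin can inflate them. Then extract 200 microliters with spike-ins, balancing groups across batches.

Calculate miR-23a-3p Cq minus miR-451a Cq for every sample. Below 5 is reassuring, while above 7 is a reasonable cutoff for exclusion from the primary analysis. Adjust for this score, repeat the analysis without flagged samples, and distrust red cell miRNAs such as miR-16 and miR-486, especially as normalizers.

Record missing processing times as unknown and compare them between groups, because delays also affect platelet miRNAs.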